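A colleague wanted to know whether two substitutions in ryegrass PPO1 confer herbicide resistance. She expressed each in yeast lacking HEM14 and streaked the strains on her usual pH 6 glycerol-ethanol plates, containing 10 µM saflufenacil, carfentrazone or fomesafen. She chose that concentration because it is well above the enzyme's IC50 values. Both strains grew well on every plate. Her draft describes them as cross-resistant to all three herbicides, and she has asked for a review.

Plates like these arise either when the enzyme resists the herbicide or when too little herbicide reaches it. Stopping yeast can take several hundred times the enzyme IC50, so fully sensitive strains could have produced these streaks.

The medium matters too. Saflufenacil is only about 2.5% uncharged at pH 6, against 96% at pH 3, which probably explains why acid strengthens it. Carfentrazone loses activity at pH 3, so acidifying everything would trade one problem for another. A compromise at pH 5 gives up about four fifths of the uncharged saflufenacil.

Before claiming resistance, she should find conditions that stop yeast carrying wild-type ryegrass PPO1.

1. Make separate batches of medium at pH 3 and pH 6. Add acid once the autoclaved agar has cooled, since hot acid degrades it.
2. Dissolve the herbicides at 100 mM in DMSO. Begin with 5 mL per liter of saflufenacil at pH 3 (500 µM) and 1 mL per liter of carfentrazone at pH 6 (100 µM). Look for precipitate, and note whether the carfentrazone is the ester or the acid.
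3. Pour herbicide-free plates with matching pH and DMSO, initially 0.5% and 0.1%. All complemented strains should grow on them, and an empty-vector strain should not.
4. Most importantly, titrate each herbicide against wild type in twofold steps at both pH values. Keep the combination that leaves almost no growth. The suggested doses rest on limited qualitative evidence and may shift with her construct and inoculum.
5. Retest the substitutions beside wild type in about four biological replicates, scoring each against its own control plate.

Fomesafen, although potent against the enzyme, may leave wild type growing even at 500 µM at either pH. If so, she should report that assay as uninformative and turn to enzyme or plant tests. None of her plate doses should be used to rank the herbicides or predict field resistance.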